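A hasty reader would call the construct dead. Tobacco relatives given genes for the bioplastic PHB contain no detectable polymer at three to five days, when fluorescent reporters are brightest. Yet after a second gene delivery, the leaves yield measurable polymer on day thirteen, probably in part because it accumulates slowly.

Horse blood invites a similar misreading. Its chemically stimulated white cells emit light that peaks after nearly an hour, much later, for unknown reasons, than reported in pigs or deer. A half-hour recording makes them look feeble.

Both measurements follow a faster system's timetable, so lateness passes for absence.

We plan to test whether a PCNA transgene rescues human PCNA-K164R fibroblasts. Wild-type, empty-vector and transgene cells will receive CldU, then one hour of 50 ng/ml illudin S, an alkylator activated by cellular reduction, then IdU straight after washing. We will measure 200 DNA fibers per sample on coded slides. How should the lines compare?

The readout comes directly after a treatment that needs processing. Any effect still developing then will be scored as small.

| Role | Leaves | Blood | Fibers |
|---|---|---|---|
| Fast model | Reporter | Other mammals | Instant damage |
| Late signal | Polymer | Light | Fork slowing |
| False verdict | Inactive | Weak | Tolerant |

The late signal here is a defect, so the error flatters the cells. Expect all three lines to look similar, leaving little defect for the transgene to rescue.

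The effect of illudin S develops for hours after washout, probably because activation delays lesion formation. Allowing for this matters more than keeping the tracks joined. Give 25 µM CldU for 30 minutes before treatment, wait three hours after washout without drug or label, then give 250 µM IdU for 30 minutes. Compare median IdU/CldU ratios with identically timed vehicle controls, and judge rescue only once the empty-vector cells show clear shortening.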